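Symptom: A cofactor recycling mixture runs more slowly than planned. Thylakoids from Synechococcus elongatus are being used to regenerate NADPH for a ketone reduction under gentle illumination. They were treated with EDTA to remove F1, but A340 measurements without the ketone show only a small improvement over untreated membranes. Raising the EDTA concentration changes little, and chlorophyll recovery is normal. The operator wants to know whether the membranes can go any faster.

Likely cause: The treatment has removed phycobilisomes together with F1. The membranes face less proton backpressure but collect fewer photons, so adjusting EDTA alone gets nowhere. Chlorophyll recovery cannot reveal this, because these antennae carry no chlorophyll.

Remedy: Strip fully, then replace the antennae. Use 10 mM EDTA for one hour at 4 °C, sonicate on ice, and wash twice with buffer containing 10 mM MgCl₂. To each milliliter containing 5 µg chlorophyll, add purified phycobilisomes equivalent to about 18 µg phycocyanin plus 9 µg allophycocyanin. Allow 20 minutes for binding at room temperature in the dark, then spin down the membranes. Treat unstripped controls likewise, and raise the addition until activity levels off.

Verification: Assay the reconstituted controls with 2 mM ADP, with and without 5 µM FCCP. The repaired preparation should approach the FCCP rate. If it lags, immunoblot for F1 and phycobiliproteins, and consider other damage.

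Expected benefit: Output may roughly double, whereas stripping alone adds around a third. Those estimates are for Synechocystis at a single light level, so rely on your own FCCP comparison for this species.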